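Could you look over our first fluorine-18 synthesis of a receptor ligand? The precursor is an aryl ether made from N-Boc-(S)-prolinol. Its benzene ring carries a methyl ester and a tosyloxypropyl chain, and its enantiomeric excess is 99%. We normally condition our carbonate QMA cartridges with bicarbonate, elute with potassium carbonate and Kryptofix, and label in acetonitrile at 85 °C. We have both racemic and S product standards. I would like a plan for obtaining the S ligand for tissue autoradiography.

A product's enantiomeric excess (ee) comes from the purity of its precursor and from any reaction that disturbs the stereocenter along the way. In ordinary amino acid esters, that center bears a proton next to the ester carbonyl, and hot base can remove it. N-Boc methyl esters of that kind can end up nearly racemic even with tosylate elution, so N-trityl tert-butyl precursors are preferred.

Your compound comes from prolinol, in which proline's carboxyl group has been reduced. The methyl ester sits on the benzene ring, far from the stereocenter. That center cannot enolize, so go ahead with your present precursor and normal procedure.

1. Condition the cartridge with bicarbonate and water as you usually do. The resulting basicity poses no threat to this stereocenter.
2. Trap the fluoride and release it with your standard carbonate and Kryptofix mixture. Record the activity recovered.
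3. Dry it azeotropically with acetonitrile, since leftover water slows substitution.
4. Add your usual precursor load in anhydrous acetonitrile and heat at 85 °C. Check conversion by radio-TLC after 5 minutes and continue if needed. Fluoride displaces tosylate at the end of the propyl chain, without breaking any bond to the stereocenter.
5. Remove Boc with your usual acid treatment if the ligand requires the free amine, using conditions that spare the methyl ester.
6. Purify by preparative HPLC and formulate in your assay buffer.
7. Confirm identity by coinjection with the S standard, then measure radiochemical purity and molar activity.
8. For the initial characterization, show that your racemic standard separates on a chiral column, and calculate product ee = 100 × (S − R)/(S + R) from the peak areas. It should match the starting value within measurement error.

If the run needs improvement, adjust drying, base loading, and heating time according to yield and chemical purity.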